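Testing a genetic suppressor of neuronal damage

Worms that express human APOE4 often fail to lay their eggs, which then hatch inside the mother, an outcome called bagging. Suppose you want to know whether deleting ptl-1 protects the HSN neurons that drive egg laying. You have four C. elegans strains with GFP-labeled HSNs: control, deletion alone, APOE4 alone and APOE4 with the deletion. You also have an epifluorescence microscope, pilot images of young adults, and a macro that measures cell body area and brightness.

Base the comparison on the path of the proximal axon, the roughly 11 µm between the soma and vulval muscles. The macro would mislead you, because deleting ptl-1 makes the soma look larger and dimmer without increasing bagging. Bent axons are easily dismissed as guidance errors, yet here they accumulate during adulthood and track dysfunction and its rescue.

1. Put every imaging group on FUdR from mid-to-late L4. Internal larvae may distort the neuron, and discarding bagged mothers would remove the worst cases. Leave some siblings untreated.

2. Image about 80–100 animals per genotype on adult day 3.

3. Learn both normal shapes from controls. One is a thicker anterior segment that turns ventrally at a right angle. The other is a thin segment running directly ventrally.

4. Mark even an unbroken axon abnormal if it has an extra turn near 90°, an atypical stretch near 45°, an anteriorly oriented hook, or any combination.

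5. Divide abnormal axons by scored axons and compare genotypes with a chi-squared test. Trace path length as support, since affected axons tend to be longer.

6. Separately, and blind to genotype, count blebbing, beading and missing processes or cells. These can track dysfunction by day 3, but they appear inconsistently. Both APOE4 and the deletion dim GFP, so confirm apparent cell loss with differential interference contrast optics.

7. Score bagging in the untreated siblings. A useful readout orders the strains much as bagging does, with the deletion alone near control.

8. Image L4 and day 1 animals, and measure soma distance from the vulva and nerve cord. Defects already present at L4, or displaced somas, would suggest a developmental cause.

Report late-arising shapes as age-related axon dysmorphia, since they do not demonstrate cell death. The evidence is qualitative, comes from one laboratory, and links shape to function only across populations. Repeat the behavioral check for older animals or other models.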